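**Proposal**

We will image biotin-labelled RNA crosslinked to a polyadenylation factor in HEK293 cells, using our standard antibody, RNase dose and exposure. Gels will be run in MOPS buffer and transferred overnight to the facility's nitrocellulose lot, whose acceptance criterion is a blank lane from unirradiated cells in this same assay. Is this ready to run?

**Review**

The plan equates signal on a support with specific capture, which fails when the support also collects bystanders. Beads bearing lead-binding DNA, for instance, can hold metals regardless of sequence. Here the bystander would be non-crosslinked RNA, inflating the apparent yield. On some nitrocellulose it makes up about 8% of the signal, or occasionally 20% or more.

That requires a product that retains free RNA under the conditions used, and retention can be negligible. This lot is accepted on exactly that property, with the same protein and procedure, which a claim of low contamination would not establish. Proceed with the transfer as written, and read the signal as crosslinked RNA.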